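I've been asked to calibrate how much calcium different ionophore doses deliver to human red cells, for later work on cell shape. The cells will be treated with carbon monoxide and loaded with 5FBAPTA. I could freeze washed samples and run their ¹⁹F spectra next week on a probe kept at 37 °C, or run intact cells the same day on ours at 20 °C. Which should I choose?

An amount delivered is a sum over every form that the captured calcium takes, so I need to know whether both routes see them all. Whenever a detector responds to only some versions of a substance, the others drop out of the sum unannounced. Antithrombin does this with a sulfate modification on cell-surface sugars: it recognizes only certain arrangements, so binding can vanish while most of the modification stays.

For me, the narrow detector would be the cooler spectrum. It would show two tidy peaks, and I would label each dose as delivering less calcium than it does.

At 20 °C, a third species, probably calcium–chelator bound to hemoglobin, is broadened beyond detection. It holds something like a third of the chelated calcium, though that figure is too loosely established to use as a correction. Warming reveals it, and lysis makes it clearer.

So I'll wait for next week. I'll wash in calcium-free saline before freezing, so that outside calcium can't bind the released chelator, then thaw and collect relaxed spectra at 37 °C. I'll fit three peaks, counting both 5.8 ppm and the broad one near 7.3 ppm as calcium-bound.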